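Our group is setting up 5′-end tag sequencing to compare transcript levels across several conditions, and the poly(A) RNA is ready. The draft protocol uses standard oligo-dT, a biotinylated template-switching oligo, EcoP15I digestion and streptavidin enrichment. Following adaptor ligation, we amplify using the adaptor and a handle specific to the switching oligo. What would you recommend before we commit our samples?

Your standard oligo-dT could contribute unwanted library molecules containing its own sequence. To limit them, have it synthesized with 5′ biotin-TEG, and use that same modification on the switching oligo. Although streptavidin will then retain both cDNA ends, only the 5′ fragments have the handle needed for exponential amplification, so your selection should hold. Evidence for the effect is sparse, and its magnitude is uncertain. Start with one library and determine what proportion of its reads contain the primer, forward or reversed and complemented, before any cleanup of the data.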